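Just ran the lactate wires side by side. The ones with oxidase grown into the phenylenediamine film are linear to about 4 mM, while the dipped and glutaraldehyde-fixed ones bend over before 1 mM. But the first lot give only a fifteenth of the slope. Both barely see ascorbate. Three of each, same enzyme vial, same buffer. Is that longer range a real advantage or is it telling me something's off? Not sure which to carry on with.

The longer range is probably real, but you're paying for it in signal. Your grown films probably hold little active enzyme, and the polymer hinders lactate's access. The dipped wires carry much more accessible enzyme, so they bend early through saturation and oxygen demand.

I'd carry on with the dipped ones, because you can trade spare signal for range. Dilute samples to below about 0.5 mM, or add an outer membrane, starting with one or two dips in roughly 2% polyurethane in THF. Expect a lower slope and slower response. The entrapped ones are the simpler choice if you need undiluted samples up to 4 mM and their signal is comfortably above noise.

If you keep those and your monomer is dilute, try 300 mM alongside your usual bath. That can raise glucose oxidase loading, though not in every setup, and it may not carry over to lactate oxidase, so compare both slope and range.

Three checks would settle the choice:

1. Compare peroxide slopes. Similar values point to enzyme loading or lactate access, while a much lower one on the entrapped wires means a blocked surface, so clean the metal and shorten deposition.
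2. Calibrate both to about 20 mM and inspect the residuals, since a small, noisy signal can hide curvature.
3. Repeat at your sample's oxygen level, especially for tissue work, where the range may shrink.

Also compare ascorbate with each wire's own lactate signal. The same small ascorbate current causes fifteen times the error on the weaker wires. Recalibrate after a few days too, as lactate oxidase can fade quickly.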